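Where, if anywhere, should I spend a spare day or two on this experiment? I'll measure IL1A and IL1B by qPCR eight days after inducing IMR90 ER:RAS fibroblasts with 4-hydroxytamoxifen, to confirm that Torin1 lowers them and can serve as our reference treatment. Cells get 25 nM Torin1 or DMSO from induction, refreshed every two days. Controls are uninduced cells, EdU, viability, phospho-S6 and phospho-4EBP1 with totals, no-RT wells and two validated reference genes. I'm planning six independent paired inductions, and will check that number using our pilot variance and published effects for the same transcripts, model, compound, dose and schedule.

Eight days of RAS induction gives you a mixture of cells at somewhat different stages of senescence, so my first thought is whether Torin1 could lower the average IL1A and IL1B by changing that mixture. It might kill some cells or alter how many arrest. Your viability and EdU measurements address those possibilities, and the uninduced cells establish that there is an induction to suppress. EdU cannot distinguish senescence from drug-induced quiescence, but you don't need that distinction to establish a reference treatment that lowers two transcripts.

Inhibition of mTOR isn't a single state either. S6 phosphorylation can disappear while 4EBP1 phosphorylation persists, which could matter at a modest dose such as 25 nM. You are already measuring both against their totals, and refreshing every two days limits drift in exposure.

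Then there is the difference between message and protein. Because mTOR affects translation, including that of IL1A, qPCR could miss part of the drug's action. That would matter if you were borrowing an expected effect from secreted cytokines, or from rapamycin given on another schedule. By your description, though, the effects you are using match the transcripts, model, compound, dose and schedule, and your claim is itself about RNA. Broad changes in cell growth could disturb normalisation, but two validated reference genes are a sensible defence, and the no-RT wells cover genomic DNA.

Finally, inductions can differ considerably in strength with passage and from day to day. Pairing Torin1 with DMSO within each induction absorbs much of that variation, and checking the six replicates against your own pilot variance is the right way to account for the rest. An extra dose series, time course or protein assay would answer questions that this confirmation does not depend on.

I don't see anything here that needs the spare days. Finish the sample size calculation you already intend, run the experiment as designed, and keep the time for the work this reference treatment is meant to support.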